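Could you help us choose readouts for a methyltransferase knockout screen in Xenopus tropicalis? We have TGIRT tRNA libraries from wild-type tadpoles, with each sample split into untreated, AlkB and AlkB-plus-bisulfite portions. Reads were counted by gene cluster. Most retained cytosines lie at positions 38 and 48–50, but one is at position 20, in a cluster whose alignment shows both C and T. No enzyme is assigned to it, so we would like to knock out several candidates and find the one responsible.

Establish that position 20 has a methylated cytosine before you make animals to find its enzyme. The genes with T produce a uridine that may be modified to acp3U. AlkB leaves acp3U in place, and TGIRT often copies it so that the read shows C. Pooled with C-encoding relatives, it looks like reproducible m5C, and no cytosine methyltransferase need be involved.

1. For each proposed readout, tabulate the encoded base in all expressed members of the cluster. Sites where all have C are free of this problem.
2. At mixed sites, assign reads using differences elsewhere in the molecule. Sorting on position 20 would put the miscopied uridines into the C group. For bisulfite reads, use differences that survive conversion.
3. From the AlkB portion, obtain f, the fraction of transcripts from C genes, and e, the value of C/(C+T) in transcripts from T genes. If the members cannot be separated, examine clusters with only U20 for a rough guide to e.
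4. Compare the untreated and AlkB portions. Persistent mismatches at U point to acp3U. Mismatches at C that disappear point to m3C, and both can occur in one cluster.
5. Compare bisulfite retention with (1−f)·e, the amount expected without methylation. Keep the site only if it clearly exceeds that amount or persists in reads assigned to C genes. Simply dividing retention by f would inflate any false signal.
6. Inspect the surviving reads for runs of unconverted C in stems, and check any 5′ signal for an effect of trimming leading Ts.

If position 20 fails, drop that arm of the screen and record it as likely misincorporation at a modified uridine. The acp3U identity would remain an inference until tested independently, for example by mass spectrometry. Positions 38 and 48–50 are established m5C sites and make suitable readouts once they pass the same checks.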